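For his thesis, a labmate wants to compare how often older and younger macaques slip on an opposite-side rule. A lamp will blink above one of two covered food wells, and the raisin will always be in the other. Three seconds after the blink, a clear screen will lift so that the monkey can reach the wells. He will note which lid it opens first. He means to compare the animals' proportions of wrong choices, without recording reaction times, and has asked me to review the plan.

The plan is sound. It resembles a design in which error proportions do mislead, namely the one where macaques must look away from a cue that arrives just after the signal to move. There, eye movements made roughly 100 ms after the cue tend to land on it, whereas slightly later ones are mostly right. An eager animal can collect extra errors without knowing the rule any less well. Since reports of that effect vary among laboratories, people using that design should examine accuracy as a function of time since the cue.

Here the screen settles the matter. No monkey can open a lid until three seconds after the blink, so the eager and the slow alike choose long after any fleeting attraction of gaze. A reflexive glance at the lamp is never scored, and no choice can precede the information needed to make it.

His proportions therefore measure what he wants, which is how often an animal picks wrongly when given ample time. He should calculate one proportion per monkey and compare the two age groups in the usual way.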